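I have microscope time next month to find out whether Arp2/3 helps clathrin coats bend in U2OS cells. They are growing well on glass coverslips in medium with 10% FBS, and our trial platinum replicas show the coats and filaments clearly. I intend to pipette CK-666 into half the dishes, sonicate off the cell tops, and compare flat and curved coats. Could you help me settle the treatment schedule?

Start the day before by dropping the FBS to 0.1% for roughly 18 hours. Keep it there while giving 200 µM CK-666 for 4 hours. In your usual medium, or even 2% serum, many branched networks would withstand the drug, making Arp2/3 look less important than it is.

Put a vehicle group through the same media and use it as your baseline, because serum withdrawal alone enlarges flat coats.

Before judging curvature, tally coats touching branched actin in every group's replicas. Controls should keep their networks, while most treated coats should lack them.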